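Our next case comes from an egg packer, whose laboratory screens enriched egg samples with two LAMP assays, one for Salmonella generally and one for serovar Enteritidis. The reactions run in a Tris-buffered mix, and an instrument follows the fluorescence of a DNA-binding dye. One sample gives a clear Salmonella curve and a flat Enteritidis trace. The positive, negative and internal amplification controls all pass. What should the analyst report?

You will remember that a LAMP negative can mislead when the signal depends on acid accumulating. In food extracts, one weak primer set may make DNA without ever tipping a pH indicator, so we would want a second readout. But look at what this instrument measures. Its fluorescence responds to the DNA itself, in a buffered reaction, so there is no pH threshold to cross. With the controls passing, the analyst reads the traces normally and reports Salmonella detected and Enteritidis not detected. The sample then follows the laboratory's usual procedure for a Salmonella positive.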